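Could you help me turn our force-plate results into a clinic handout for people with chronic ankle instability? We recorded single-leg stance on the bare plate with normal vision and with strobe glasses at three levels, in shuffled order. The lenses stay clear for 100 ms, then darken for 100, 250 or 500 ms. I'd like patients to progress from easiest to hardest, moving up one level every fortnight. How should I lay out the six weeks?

Your clear interval never changes, so higher levels hide more but flicker more slowly. Occlusion, dark/(clear + dark), climbs from 50% to 83%, while frequency, 1000/(clear + dark), drops from 5 to 1.7 Hz. Level numbers therefore don't rank difficulty. Healthy sway plateaus by about 50% occlusion, and your patients might sway most at the fastest setting, though evidence for that is thin.

Before writing the schedule, compare each patient's sway velocity across levels against normal vision. Order stages by measured difficulty, and merge levels that perform alike into one stage.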